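How does a strong effect come to be reported as a feeble one? My reading this week offers two routes.

A virus resistance gene moved into a susceptible plant can largely prevent yellowing while the leaves curl almost as badly as ever. Graded on one severity scale, the plants seem poorly protected, because curling sets the grade. Scoring each symptom separately shows the benefit.

In mice with Fabry disease, replacement enzyme lowers a lipid stored in the kidney, but for unknown reasons hardly affects its hydroxylated forms. Adding all forms together includes a fixed pool that narrows the gap between treatments. Both measures bundle something that responds with something that doesn't.

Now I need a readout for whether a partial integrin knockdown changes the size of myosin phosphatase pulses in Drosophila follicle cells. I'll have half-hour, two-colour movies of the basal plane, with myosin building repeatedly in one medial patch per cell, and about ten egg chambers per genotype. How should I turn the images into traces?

Any region I draw is a bundle too. The patch is my yellowing, or my treatable lipid, and the remaining surface is what could drown it out. The match is imperfect, though. A fixed pool might be subtracted, whereas surroundings that supply the patch fall as it rises, and no baseline subtraction will restore that signal. With whole outlines, both genotypes could look flat and I'd wrongly report no effect.

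In normal follicle cells, phosphatase does relocate toward the myosin-rich patch while the basal mean stays nearly constant, so I must separate the areas before averaging. I'll fit a small square within the half-maximum contour of time-averaged myosin, away from junctions, using one sizing rule for both genotypes. After correcting bleaching and normalizing each trace to its mean, I'll compare amplitudes in the square. I'll also extract whole-cell traces, since the knockdown might alter net recruitment as well.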